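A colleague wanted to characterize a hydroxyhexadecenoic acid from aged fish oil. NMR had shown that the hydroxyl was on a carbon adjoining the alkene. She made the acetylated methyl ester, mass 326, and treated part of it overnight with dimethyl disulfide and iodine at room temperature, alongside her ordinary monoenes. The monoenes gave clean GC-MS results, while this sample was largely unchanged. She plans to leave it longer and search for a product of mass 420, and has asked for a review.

Most people would likewise extend the reaction and look for a gain of 94. More time is needed, but that search would miss the main products. An allylic acetate mostly exchanges acetate for methylthio while retaining a double bond. She should proceed as follows.

1. Reserve some untreated material, and let the rest react for four days. Expect a little over half to become mono(methylthio) alkenes and about a quarter to become tris(methylthio) compounds.
2. Search first for mass 314, which is 12 below the ester. The minor tris compounds weigh 408.
3. Calculate R and R′, the masses of the groups on either side of each candidate three-carbon allylic unit. The thioethers cleave beside the sulfur-bearing carbon to give 86 + R or 86 + R′. A unit at carbons 9 to 11 predicts m/z 157 and 243.
4. Read successive scans through each peak, and label unresolved peaks as mixtures. Sulfur enters at either end of the unit, so even a pure acetate yields two isomers. A small, earlier peak with a matching spectrum is probably cis material.
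5. Check the tris compounds at 60 + R and 60 + R′, here 131 and 217. Stereoisomers may give several peaks.
6. Confirm the thioethers by proton NMR in CDCl3. Look for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, the sulfur-bearing methine near 2.99, and the methylthio signal near 1.97.
7. Hydrogenate the reserve over Adams' catalyst before any hydrolysis, acetylate and methylate as needed, and locate the oxygen by alpha cleavage. The original alkene joins the unit's remaining two carbons.

Using the free alcohol would give mainly the normal bis(methylthio) adduct in a day, but hydrolysis in acetonitrile/HCl would return her to mostly thioethers. These proportions rest on limited evidence, so she should recheck them if she alters time, temperature or iodine loading.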